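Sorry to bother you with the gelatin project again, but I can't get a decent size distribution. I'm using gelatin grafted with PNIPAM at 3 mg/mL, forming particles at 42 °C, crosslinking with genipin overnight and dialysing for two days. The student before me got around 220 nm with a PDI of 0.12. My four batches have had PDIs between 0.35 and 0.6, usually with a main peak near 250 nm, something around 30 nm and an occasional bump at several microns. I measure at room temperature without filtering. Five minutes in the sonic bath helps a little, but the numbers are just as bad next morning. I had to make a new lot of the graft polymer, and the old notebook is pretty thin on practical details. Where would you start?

I'd start with the new polymer lot. My best bet is that it gives poorly crosslinked particles, which shed chains on cooling (30 nm) that then stick together through the gelatin (microns).

Measure one batch at 42 °C before genipin, then at 42 and 25 °C both after crosslinking and after dialysis. Run any remaining old polymer alongside.

1. If the small peak appears on cooling, crosslinking is insufficient, perhaps because grafting used up more amines. Compare lots by TNBS assay, and try fresh genipin at one, two and four times your usual amount for 24 hours, staying at 42 °C throughout.
2. If it is broad before genipin, suspect different grafting, free gelatin or residual salt. Dialyse the polymer, check its cloud point and form particles at least 5 °C above that. Try 1 mg/mL, with the pH away from the isoelectric point.
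3. If it broadens during crosslinking or dialysis, particles are aggregating. Halve the concentration and avoid refrigerated dialysis, which encourages gelatin to associate.

Skip the sonication, which only loosens clumps temporarily. To rescue existing batches, spin at about 1,000 g for five minutes to remove lumps, then pellet the particles at about 15,000 g and resuspend, leaving free chains behind. For dust, use a 1.2 µm filter, as finer ones may remove your particles.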